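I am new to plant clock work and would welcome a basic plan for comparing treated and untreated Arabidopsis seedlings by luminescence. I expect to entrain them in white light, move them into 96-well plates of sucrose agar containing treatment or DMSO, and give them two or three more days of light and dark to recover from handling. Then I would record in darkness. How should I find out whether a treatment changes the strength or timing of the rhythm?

Leave out the recovery days. On 3% sucrose with DMSO, one to three extra light/dark cycles in the wells progressively weaken and delay Arabidopsis rhythms in darkness. The weakening is established for CCR2:LUC, and the delay, about an hour per cycle, for both CCR2:LUC and GI:LUC. After three cycles, expect roughly a quarter of seedlings to fail curve fitting.

For the analysis, use FFT-NLLS to estimate period and relative amplitude error (RAE), which rises as rhythms become less reliable, and compare phase among the fitted traces. Enter an RAE of 1 for every failed fit, because leaving those seedlings out makes a group look stronger than it is. Present that mean with the fitted-only mean and the failure percentage.

At the bench, keep age and time in the wells identical across groups. Entrain one sowing on growth plates at 22°C, in 12 h white light (100 μmol m^-2 s^-1)/12 h dark. In the second half of day six, transfer the seedlings onto 3% sucrose agar with treatment or solvent. Start recording that same dusk, in darkness at 21°C.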